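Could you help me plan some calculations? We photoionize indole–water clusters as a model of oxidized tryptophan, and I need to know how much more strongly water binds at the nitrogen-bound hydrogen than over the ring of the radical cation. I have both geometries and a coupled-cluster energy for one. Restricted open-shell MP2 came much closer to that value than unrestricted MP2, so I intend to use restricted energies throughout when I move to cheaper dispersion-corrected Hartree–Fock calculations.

Use HFLD, which adds local coupled-cluster dispersion to Hartree–Fock, but take its reference energy from unrestricted Hartree–Fock (UHF). Your MP2 ranking does not transfer. For aromatic radical cations with water, UHF tends to beat restricted references in HFLD by several tenths of a kcal/mol, although the cause is unsettled.

1. Run UHF on each complex and both fragments in the full complex basis.
2. Compute E_disp with quasi-restricted orbitals (QROs). Only this step needs a restricted determinant.
3. Form ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp, taking care not to copy the QRO reference energies.
4. Inspect ⟨S²⟩ for the complexes and the cation. If it exceeds 0.75 by around 0.2 or more, also calculate QRO and restricted open-shell totals. That figure is only a warning level.
5. Compare with your coupled-cluster value, especially if the references disagree.

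Because you are comparing binding sites, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, checking that virtual orbital localization succeeds. Looser settings can blur small gaps.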